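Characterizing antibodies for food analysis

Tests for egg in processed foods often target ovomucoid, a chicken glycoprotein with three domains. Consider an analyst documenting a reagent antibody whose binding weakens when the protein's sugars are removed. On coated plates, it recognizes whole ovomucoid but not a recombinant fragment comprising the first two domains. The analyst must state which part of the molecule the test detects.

Assigning the third domain by elimination is unsafe. An antibody can miss a long fragment yet recognize one of its domains, even when both come from one expression host. The frequency of this behavior is unknown, so assay all three domains beside whole ovomucoid.

A reactive domain is provisional evidence, since its sugars may be dispensable in the complete molecule. Eliminate each of its N-glycosylation sites in turn, complex-type sites included, and compare titrations. Then introduce the mutations that weaken binding, separately and jointly, into full-length ovomucoid. Loss of binding there supports the assignment.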